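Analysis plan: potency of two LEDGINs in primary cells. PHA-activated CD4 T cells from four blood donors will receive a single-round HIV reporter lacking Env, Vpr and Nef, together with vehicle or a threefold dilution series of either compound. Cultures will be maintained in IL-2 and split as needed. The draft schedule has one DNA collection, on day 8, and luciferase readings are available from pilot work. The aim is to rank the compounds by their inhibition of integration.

Both compounds can silence proviruses, and the host cells will be dividing. Because reporter-expressing cells appear to be outgrown, vehicle cultures may lose copies that treated cultures keep, flattening or reversing a day 8 curve. The primary endpoint will therefore be day 3 nested Alu-LTR qPCR, normalized to a single-copy gene and fitted as a fraction of vehicle. We will repeat it on day 7 and calculate retention as day 7 divided by day 3. Since evidence for this selection is limited, we will examine each donor. Retention that rises with dose will exclude late counts from the ranking.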